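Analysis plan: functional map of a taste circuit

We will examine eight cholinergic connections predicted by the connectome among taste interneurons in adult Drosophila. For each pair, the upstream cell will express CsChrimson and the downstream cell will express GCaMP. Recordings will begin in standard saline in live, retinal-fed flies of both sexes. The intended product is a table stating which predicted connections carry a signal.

Pairs that respond clearly in saline will be scored directly. Silent pairs will be retested, because inhibition hides a working pathway elsewhere in the fly, from LC10a to male aDNs. If taste neurons are held down in the same way, saline recordings alone would put false negatives in our table.

We will incubate the brain for 15 minutes in 150 µM picrotoxin with 50 µM CGP54626 and repeat the stimulation with both compounds present. We will also test the mixture with 300 µM picrotoxin. Neither drug is aimed at the cholinergic transmission under examination. The primary measure will be the fluorescence change in the same dendritic contact region before and after treatment. Axons will be analyzed separately, as will each sex.

Since picrotoxin can produce unprompted activity, a response must be time-locked to stimulation and absent from vehicle-only flies and drug-treated flies reared without retinal.

Pairs meeting that standard will be entered as revealed by disinhibition, with directness left to a separate test. For pairs still silent at the higher dose, we will verify stimulation in a known target and enter the result as inconclusive.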